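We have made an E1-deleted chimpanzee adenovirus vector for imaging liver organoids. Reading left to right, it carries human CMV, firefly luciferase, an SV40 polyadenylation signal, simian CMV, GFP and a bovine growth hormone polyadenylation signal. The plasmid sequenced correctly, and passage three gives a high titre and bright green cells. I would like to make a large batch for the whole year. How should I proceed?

Hold the large batch, because most of your genomes may already lack luciferase. Your two promoters can recombine despite being just 61% or so identical, nearly eliminating the intervening gene by passage three while sparing GFP and titre.

First, rebuild with EF1α in place of simian CMV, since a diverged relative offers no dependable protection. Next, cut purified viral DNA from the old and new stocks beside their plasmids, looking for extra bands and a weakened luciferase fragment. Loss rates are poorly established, so scale up only a stock that passes, and test it again afterwards.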